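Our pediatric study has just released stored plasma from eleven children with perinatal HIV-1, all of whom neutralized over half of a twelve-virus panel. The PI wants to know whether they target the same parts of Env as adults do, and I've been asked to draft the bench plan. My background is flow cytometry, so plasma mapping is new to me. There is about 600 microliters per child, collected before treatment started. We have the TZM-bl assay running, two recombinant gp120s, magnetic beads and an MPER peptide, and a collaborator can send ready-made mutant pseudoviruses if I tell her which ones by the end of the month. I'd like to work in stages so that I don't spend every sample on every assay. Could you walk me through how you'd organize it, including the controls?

I'd run mutant viruses first and reserve adsorption, which uses more plasma, for unresolved samples.

1. Order viruses now. Choose four tier 2 backgrounds that most children neutralize, ideally across subtypes with ID50s above 200. Request each parent plus N160K and K169E (V2 apex), N332A and N301A/N332A (V3 glycan), N276A and N279A (CD4 binding site), and N88A and N611A (interface), checking that the parents carry those residues. The double mutant catches antibodies that can use a neighboring glycan. Add an HIV-2 MPER chimera, its parent and murine leukemia virus (MLV).

2. Heat-inactivate at 56°C for 30 minutes and aliquot. Per child, allow 250 microliters for viruses, 200 for adsorption and 150 in reserve. Duplicate threefold titrations from 1:50 use about 10 microliters per virus.

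3. Test MLV first, since inhibition suggests drugs or toxicity and calls for purified IgG. Check ages and prophylaxis records, because maternal antibody can persist to about 18 months.

4. Screen N160K and N279A in two backgrounds and both V3 glycan mutants in all four, plus the chimera, always beside their parents. Call a target when ID50 drops at least threefold consistently across backgrounds. Include seronegative plasma and PG9, PGT128, VRC01 and 10E8 as controls. Use the remaining mutants for confirmation and negatives.

5. Adsorb unresolved plasmas with whichever gp120 they bind better, using about 50 microliters diluted 1:10 over three rounds of washed beads. Include blank beads and a VRC01 spike control, and confirm depletion by ELISA. Lost neutralization indicates a gp120 epitope, and a D368R version helps assign it to the CD4 binding site. Retained activity fits a trimer-dependent or gp41 target, but V3 glycan antibodies can also stay behind, so trust consistent knockout effects over failed depletion. How often this happens is uncertain and may vary by cohort, so compare both results for each child you adsorb. Confirm chimera positives by MPER peptide depletion.

6. Run adult broad neutralizers identically, matched for subtype where possible. Published adult data are a weaker fallback, and eleven children will only reveal large differences.

Don't stop at the first hit, since children can have several specificities. Rehearse adsorption on adult plasma, and use your flow skills to check bead coating with labeled VRC01.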